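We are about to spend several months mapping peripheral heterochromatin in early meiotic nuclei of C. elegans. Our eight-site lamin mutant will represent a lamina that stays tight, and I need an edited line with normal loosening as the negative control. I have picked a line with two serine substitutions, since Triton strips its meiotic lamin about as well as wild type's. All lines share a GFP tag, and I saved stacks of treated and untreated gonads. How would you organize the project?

Start by checking that control in your untreated stacks, because the whole comparison depends on it. With only two sites missing, enough phosphorylation may remain for Triton to strip lamin, while the normal migration from envelope to interior fails. Such a line could itself have extra peripheral heterochromatin, making the eight-site effect look small or absent.

First, pick mitotic nuclei and crescent-shaped transition-zone nuclei from each untreated gonad. Use the slice through each nucleus's equator, never a projection, and confirm that the interior is brighter than background.

Next, take mean intensities and compute Q = (rim − background)/(interior − background). Reduce each gonad to D = mean transition-zone Q/mean mitotic Q, and test the candidate against wild type, counting gonads as replicates. Wild type should be below 1. There is no validated threshold, so include the eight-site line as a benchmark and let the scatter determine whether you need more gonads.

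Finally, assign the groups. If the candidate's D is raised toward 1, study it as a partial mutant and use tagged wild type as your negative control. If both assays match wild type, keep it, described as having no detectable defect.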